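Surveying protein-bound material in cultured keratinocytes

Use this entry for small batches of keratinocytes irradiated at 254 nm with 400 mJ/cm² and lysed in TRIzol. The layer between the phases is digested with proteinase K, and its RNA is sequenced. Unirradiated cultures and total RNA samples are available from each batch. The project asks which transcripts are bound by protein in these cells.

UV appears to link only a small fraction of bound proteins, yet a few links are enough to carry a transcript to the interphase. Protein yield can therefore be poor while RNA yield is high. When proteins must be identified from scarce cells, that is the reason to use 0.1% formaldehyde for 10 minutes. Here the protein is digested away and the RNA is measured, so the shortfall does not limit the experiment. Continue with UV.

1. Irradiate at the stated dose, because sparse crosslinking suffices to capture RNA and reflects direct contact.
2. Perform three separations, keeping the interphase each time, to wash out free RNA.
3. Precipitate, digest with proteinase K, and extract again. Collect the aqueous phase, where the released RNA now partitions. Do not add RNase, which would destroy the sample.
4. Process unirradiated cells alongside, to reveal RNA that arrives without crosslinking.
5. Sequence with the matched total RNA, so that high expression is not mistaken for enrichment.

Reconsider the crosslinker only if the project later turns to discovering the proteins themselves.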